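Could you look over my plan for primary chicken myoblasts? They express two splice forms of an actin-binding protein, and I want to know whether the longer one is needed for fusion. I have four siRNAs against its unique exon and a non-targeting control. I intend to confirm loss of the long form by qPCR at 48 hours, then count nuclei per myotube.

Measure the short form too, separately for each siRNA. Although it lacks the targeted exon, it may well rise with one siRNA and fall with another, usually by less than the long form changes. Expect a skewed ratio. Evidence across cell types is limited, so establish each direction in three independent myoblast transfections, with duplicate controls to gauge noise.

Report long (T), short (S) and T/S relative to control. Keep siRNAs that clearly lower both T and T/S. A fusion defect implicates the long form most convincingly when it persists whichever way S moves.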